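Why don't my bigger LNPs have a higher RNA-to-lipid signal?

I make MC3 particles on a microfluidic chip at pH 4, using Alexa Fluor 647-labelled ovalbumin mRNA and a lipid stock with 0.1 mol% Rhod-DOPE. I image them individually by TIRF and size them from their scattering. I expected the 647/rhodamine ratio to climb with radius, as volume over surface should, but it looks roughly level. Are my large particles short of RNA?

Probably not. Premixed Rhod-DOPE tends to scale with volume in these particles, so size cancels out of your ratio. The likely, though untested, reason is that cationic MC3 captures the negative dye internally alongside the RNA during mixing.

To check, omit empty particles and divide intensities by the particle average of exp(−z/d), with z the height and d your TIRF decay length. Correct the scattering for field decay too. Then fit log intensity against log radius. Slopes near 3 in both colours indicate uniform loading. If you want a surface signal, switch to a labelled PEG-lipid.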